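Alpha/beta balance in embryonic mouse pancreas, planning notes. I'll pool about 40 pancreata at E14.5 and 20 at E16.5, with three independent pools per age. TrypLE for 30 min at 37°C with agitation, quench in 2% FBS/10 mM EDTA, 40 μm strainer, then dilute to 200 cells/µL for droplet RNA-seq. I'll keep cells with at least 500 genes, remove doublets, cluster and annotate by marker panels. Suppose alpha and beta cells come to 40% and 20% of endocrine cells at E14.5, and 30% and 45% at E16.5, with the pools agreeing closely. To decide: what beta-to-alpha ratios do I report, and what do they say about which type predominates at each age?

I get 20/40 at E14.5 and 45/30 at E16.5, so my question is whether anything between tissue and count could reverse those ratios. Cells can stay in clumps on the strainer, die during digestion, miss capture or fall below 500 genes. Agreement between pools wouldn't expose a consistent loss, but only losses that differ between alpha and beta cells matter.

To erase the early alpha lead, I would have to recover beta cells half as efficiently as alpha cells. To erase the later beta lead, I would have to recover them 1.5 times as efficiently. These are similarly sized endocrine cells in soft embryonic tissue, digested together, and both should comfortably clear 500 genes, so differences that large seem unlikely. A constant bias would also cancel in the comparison between ages.

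At annotation, I could misplace cells because of ambient insulin RNA or hormone co-expression, but marker panels and doublet removal should keep that well below these gaps.

I would report beta-to-alpha ratios of 0.5 at E14.5 and 1.5 at E16.5 among recovered cells, with the spread across pools. Alpha cells predominate by about two to one at E14.5, and beta cells by about three to two at E16.5, a threefold shift towards beta cells.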